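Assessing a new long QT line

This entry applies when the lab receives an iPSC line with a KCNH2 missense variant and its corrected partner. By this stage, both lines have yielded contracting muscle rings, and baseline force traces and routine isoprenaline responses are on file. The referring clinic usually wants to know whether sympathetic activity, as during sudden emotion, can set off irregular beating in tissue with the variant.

A quick report of "stable under stress" would mistake a drug response for a nerve response. KCNH2 variants can render sympathetic neurons hyperexcitable, so activating them may disrupt tissue that isoprenaline makes more regular.

1. Grow sympathetic organoids from both lines, and confirm their identity with PHOX2B, TH and DBH.
2. Fuse day-40 organoids to four-week rings for six weeks. Make all-corrected, all-variant and corrected-muscle/variant-neuron tissues, since the last reveals what the neurons contribute.
3. Cast extras and report nonresponders, because roughly a third may not respond.
4. Record a baseline at calcium giving half-maximal force, then add 100 nM atropine, because the organoids include cholinergic neurons.
5. Activate the neurons with 30 µM nicotine. Score the first 30 seconds, as the effect can be brief. Corrected tissues should accelerate if coupled.
6. Compare interbeat interval standard deviations against baseline and between groups, inspecting traces because acceleration alone also widens the spread.
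7. Challenge neuron-free variant rings to exclude direct nicotine effects.
8. Test 1 µM propranolol pretreatment, remembering that neuronally triggered irregularity can persist despite slower beating.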